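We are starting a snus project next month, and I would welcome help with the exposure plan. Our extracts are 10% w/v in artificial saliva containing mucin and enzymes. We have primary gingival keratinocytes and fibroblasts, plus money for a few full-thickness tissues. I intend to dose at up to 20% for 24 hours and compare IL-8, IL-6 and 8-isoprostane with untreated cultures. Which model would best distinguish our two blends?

Let a snus-free pilot decide. Even salts-only saliva at 5–20% can multiply keratinocyte IL-8 up to about 15-fold while viability looks normal. Your recipe can raise it too, and can move IL-6 down in keratinocytes but up in fibroblasts. Untreated controls would assign all that to snus.

1. Favour the full-thickness tissues, where a consistent IL-8 rise is not expected, though IL-6 may drop and undiluted saliva may nearly double 8-isoprostane.
2. Apply 20–100% blank saliva apically, with buffer and air-exposed controls. On monolayers, compare 1, 2.5, 5, 10 and 20% with medium. Read supernatants neat, 1:5 and 1:25.
3. Set tolerances from control variability beforehand. Choose the model and highest percentage whose blank/control ratios pass for all three markers. Otherwise, extract in medium.
4. If you increase snus loading, measure nicotine and nitrosamines, because recovery can fall.
5. Top up every dose to the same saliva content. Report extract/blank, blank/control and concentrations.

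This guidance rests on sparse data, and tissue sensitivity to products is unestablished, so include a known inflammatory stimulus and further donors.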